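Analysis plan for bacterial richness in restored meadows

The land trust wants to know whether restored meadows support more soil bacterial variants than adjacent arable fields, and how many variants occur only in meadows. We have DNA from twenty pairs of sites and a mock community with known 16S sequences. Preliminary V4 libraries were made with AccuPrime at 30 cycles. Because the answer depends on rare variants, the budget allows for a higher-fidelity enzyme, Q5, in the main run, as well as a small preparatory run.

Both counts depend on limiting chimeras, which form when incomplete PCR products prime on related templates. Each surviving chimera can be counted as an extra variant, and the inflation need not be equal across habitats. Denoising removes most base errors, but chimera callers catch only some chimeras. Q5 may make several times more chimeras than AccuPrime despite its better fidelity, so we will choose the enzyme by measurement first.

1. We will compare AccuPrime, Q5 and KAPA HiFi. AccuPrime and KAPA are promising for low chimera formation, although KAPA may give poor yields and primer dimers. These expectations rest on limited evidence and need checking under our conditions.
2. We will amplify the mock and extracts from both habitats at 22, 26 and 30 cycles, record usable yield, and sequence the products.
3. We will generate all possible two-parent chimeras from the mock references. A read will be flagged if it has at least three fewer differences from a chimera than from its closest reference. The chimera percentage equals 100 × flagged reads / total reads.
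4. We will divide erroneous bases by total bases in the unflagged reads, both before and after denoising.
5. We will apply our routine caller to the same mock reads and calculate the fraction of flagged reads it finds. A small percentage removed could simply mean poor detection.
6. We will select the enzyme that forms the fewest chimeras while giving acceptable denoised errors and yield. We will use the lowest sufficient cycle number for every site and establish a fresh quality baseline with the mock.
7. We will denoise the survey reads, remove detected chimeras and subsample to equal depth. We will then estimate the mean richness difference within site pairs, with a confidence interval, and count variants detected only in meadows.

The report will state how many false variants remained in the mock. Soil is far more diverse, so we will not subtract the mock's rate as a correction.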